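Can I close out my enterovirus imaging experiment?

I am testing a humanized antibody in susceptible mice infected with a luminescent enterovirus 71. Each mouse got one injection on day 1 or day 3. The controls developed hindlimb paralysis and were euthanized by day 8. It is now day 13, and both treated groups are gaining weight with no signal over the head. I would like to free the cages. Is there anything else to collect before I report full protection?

Best answer: Keep the cages. Your mice would look like this whether the antibody had controlled the infection or simply slowed it. Neurotropic viruses can persist outside the brain and surge two to three weeks after an injection, even in hosts with normal immunity. Your animals have not reached that window.

Continue imaging each mouse at the inoculation site, spine and brain. New or climbing brain signal can precede illness by days, so increase welfare checks if you see it. Record survival for several months, since such infections can kill more than two months in. Measure the antibody's half-life too, and calculate the fraction left as 0.5^(days since dosing/half-life), remembering that rebound is possible with a third or more still present. Finally, run quantitative RT-PCR on survivors' tissues, because the camera misses low burdens.

Keep your two treatment days separate. Earlier usually works better, and evidence for the opposite is thin. Findings vary among labs, and the relapse timings come mainly from lyssaviruses, so use the longer follow-up to see whether they apply to your model.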